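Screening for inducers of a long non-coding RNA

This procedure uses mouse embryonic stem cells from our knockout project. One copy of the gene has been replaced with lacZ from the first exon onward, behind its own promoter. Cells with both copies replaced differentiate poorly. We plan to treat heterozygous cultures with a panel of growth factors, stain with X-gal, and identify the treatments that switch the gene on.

Calling every white well "uninduced" could discard real inducers, because an exon 1 replacement can cause a phenotype without reporting.

1. Look up this exact allele's staining history. Hotair reports from exon 2 but not after near-complete replacement, although failure is directly documented only there.
2. Before screening, stain under a condition that induces the RNA in wild-type cells, including proven lacZ cells to test the reagents.
3. If only the heterozygotes give no signal, measure RNA or retarget from exon 2. Keep the deletion for functional work, since it is the surer null.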